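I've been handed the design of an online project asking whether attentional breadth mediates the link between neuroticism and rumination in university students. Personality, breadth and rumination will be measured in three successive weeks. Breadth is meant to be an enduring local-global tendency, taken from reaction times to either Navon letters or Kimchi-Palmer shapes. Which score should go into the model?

An unstable mediator can shrink the indirect effect, so I need a score that repeats across weeks. Split-half could steer me wrong. In young adults, blocked Navon bias is fairly consistent within a sitting but retests around 0.4 a week later. Single-match shape bias retests around 0.7, so its low split-half is no ceiling. The tasks aren't interchangeable, and I'll define breadth explicitly as matching bias. I'll shuffle 32 single-match trials among 32 free choices, and enter median correct local minus median correct global single-match time as my mediator.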